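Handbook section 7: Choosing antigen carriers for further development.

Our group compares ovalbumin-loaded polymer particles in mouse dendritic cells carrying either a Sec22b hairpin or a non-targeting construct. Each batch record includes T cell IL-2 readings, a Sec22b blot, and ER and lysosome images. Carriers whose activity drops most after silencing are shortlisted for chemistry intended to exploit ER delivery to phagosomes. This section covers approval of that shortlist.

The batch record contains no storage endosome marker. Sec22b shRNA can remove nearly all endosomes positive for insulin-regulated aminopeptidase (IRAP) and syntaxin 6 in batches that pass ER and lysosome checks.

1. Stain both proteins alongside Sec22b. IRAP loss independently speeds phagosome maturation and lowers cross-presentation, while syntaxin 6 shows whether the damage extends beyond one enzyme.
2. Capture at least ten confocal planes without saturation, holding settings constant, so intensities are comparable between constructs.
3. Plot each marker's cellular mean against residual Sec22b. Variable silencing supplies a dose series that a blot averages away.
4. Hold the shortlist if both markers decline with Sec22b, because the ranking may partly reflect IRAP dependence. Normal staining makes that unlikely.
5. Retest held carriers in IRAP-knockout cells and measure phagosomal TAP, to assess the two routes separately. An inhibitor will not reproduce the knockout's faster maturation.
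6. Require rescue with hairpin-resistant Sec22b before commissioning chemistry. The endosome evidence comes from one hairpin with reported off-target effects, and its contribution to the presentation defect remains unproven.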